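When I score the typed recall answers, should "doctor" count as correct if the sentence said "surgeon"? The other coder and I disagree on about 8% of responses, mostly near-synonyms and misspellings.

I'd count "doctor" as wrong if you're measuring memory for the wording, which is the usual default in sentence recall. If your question is whether people retained the meaning or the structure, accept it, provided it clearly identifies the same character. Go by your preregistration if you have one, and otherwise by what participants were told to do.

The practical solution is to code the type of response once and derive both a strict and a lenient score:

1. Exact matches count under both, ignoring case and punctuation.

2. Unambiguous misspellings such as "surgen" also count under both. A workable rule is to allow one letter edit for short words and two for words of six or more letters, plus obvious phonetic spellings, unless the result is another plausible word.

3. Changes of number or tense count under lenient scoring only, and under neither if that feature is what you manipulated.

4. Synonyms and close broader terms, such as "doctor" for "surgeon", count under lenient scoring only.

5. Related words with a different meaning, such as "nurse", vague ones such as "person", and omissions are wrong under both.

Choose the primary score before looking at condition differences, and report the other as a robustness check. If the effect appears only under strict scoring, it probably concerns wording more than meaning.

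Disagreeing on 8% is unremarkable without written rules, and these should remove most of it. Apply them to all responses, including those you agreed on, then independently double-code about 20% and report Cohen's kappa from before any discussion. Above 0.8 is a good target, and a third person can settle the leftovers.

To save time, export the unique target and response pairs with condition labels hidden, judge each pair once, and apply the decisions by script. The same answer then always gets the same score, and you can reuse the list in your next study.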